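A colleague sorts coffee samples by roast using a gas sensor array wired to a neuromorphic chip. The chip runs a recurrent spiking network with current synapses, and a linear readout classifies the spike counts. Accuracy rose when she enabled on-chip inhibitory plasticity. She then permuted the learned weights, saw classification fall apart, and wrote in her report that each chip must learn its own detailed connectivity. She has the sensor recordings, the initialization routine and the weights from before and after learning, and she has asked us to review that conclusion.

The conclusion needs one more control: a random network that has never learned but has the trained network's excitation/inhibition balance. Plasticity can help just by raising inhibition until firing becomes asynchronous and irregular. It also fits inhibition to each neuron's drive, so permuting weights can leave heavily driven neurons with too little. The permuted chip may therefore fail even if suitably scaled random weights would recover nearly all the gain.

1. Calculate g, the mean inhibitory charge per spike divided by the mean excitatory charge per spike, before and after learning. Use magnitudes and include the weights.

2. Draw new weights with the original initialization routine. This choice is essential, because sampling the learned histogram amounts to another permutation.

3. Multiply the inhibitory weights by g_trained/g_initial, turn plasticity off and replay the same sensor recordings. If excitation also moved substantially, consider matching the mean of each connection type separately.

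4. During playback, compare this network with the trained one on firing rates, interspike interval variability, pairwise correlations and variance in the leading principal components. Rates under 20 Hz, coefficients of variation of 0.8–1.5 and mean correlations under 0.05 roughly indicate asynchronous irregular firing. If the regimes differ, sweep g and select it by these statistics.

5. Separately, shuffle the trained weights within connection types and inspect the same statistics.

6. Fit a new readout to each frozen network: initial, trained, matched and shuffled. Using held-out accuracies, calculate F = (trained − matched)/(trained − initial), with intervals across seeds.

F is the share of the gain that balance leaves unexplained. A value near zero means the right activity regime suffices for sorting these roasts. A clear advantage over random networks with comparable dynamics would support her claim. Shuffled accuracy below the initial level warns of damage.

Evidence for near-complete recovery is limited to a narrow simulation setting, so she should repeat the comparison with roasts that are harder to distinguish.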